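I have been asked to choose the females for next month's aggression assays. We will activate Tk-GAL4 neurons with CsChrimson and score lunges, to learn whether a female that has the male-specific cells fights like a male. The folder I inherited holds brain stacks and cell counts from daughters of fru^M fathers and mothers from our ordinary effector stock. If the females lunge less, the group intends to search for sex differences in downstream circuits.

That inference requires the females to have the whole cluster, so I need to check both of their fru alleles first. These daughters are fru^M/+, in which the neurons are only partly specified. Weak lunging could simply reflect having fewer cells to activate. The same single fru^M copy over the fru^4-40 deficiency gives male cell number and gross morphology, so I will use that genotype.

I will put the deficiency into the effector stock before crossing in fru^M. To confine expression to the brain I will use Otd-nls:FLPo, since fru^FLP would introduce a hypomorphic allele. Controls will be females lacking fru^M and males that are +/+, +/fru^4-40 or fru^M/fru^4-40.

Before filming, I will count FruM-positive labeled cells, looking for about five to six per hemibrain, and compare registered projections with those of males. The inherited counts stay in a separate column.

Even with a complete cluster, I expect far fewer lunges than in males. Confirming the anatomy is what makes it reasonable to look elsewhere for the cause.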